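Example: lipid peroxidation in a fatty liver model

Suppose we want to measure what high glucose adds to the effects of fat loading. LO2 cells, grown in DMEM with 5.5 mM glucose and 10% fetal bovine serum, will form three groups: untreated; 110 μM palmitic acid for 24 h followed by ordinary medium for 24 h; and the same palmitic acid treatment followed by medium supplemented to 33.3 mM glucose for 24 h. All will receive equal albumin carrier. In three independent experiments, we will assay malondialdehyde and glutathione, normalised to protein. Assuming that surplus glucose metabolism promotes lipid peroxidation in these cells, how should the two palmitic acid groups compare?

Both groups receive the same palmitate and albumin, so I need only consider what differs on the second day. If surplus glucose metabolism promotes peroxidation, more malondialdehyde should form, and glutathione should be consumed in removing the peroxides.

I wonder whether osmolarity could be responsible instead. The extra 27.8 mM glucose adds about 28 mOsm to a medium of roughly 320, a rise of around 9%. Cultured cells readily adjust their volume to that, and substantial osmotic injury generally takes something like 100 mOsm or more. Any contribution should be small, and would probably run in the same direction. A mannitol-matched group would confirm the attribution, but I would not expect it to change the ranking.

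Could glucose instead protect glutathione by supplying more NADPH? The comparison cells already have physiological glucose, so I doubt that extra supply would outweigh the assumed oxidative load, although it might soften the decline.

I expect the palmitate plus high glucose group to have higher malondialdehyde and, somewhat less certainly, lower reduced glutathione per milligram of protein than the group returned to ordinary medium. That difference estimates what high glucose adds after fat loading.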